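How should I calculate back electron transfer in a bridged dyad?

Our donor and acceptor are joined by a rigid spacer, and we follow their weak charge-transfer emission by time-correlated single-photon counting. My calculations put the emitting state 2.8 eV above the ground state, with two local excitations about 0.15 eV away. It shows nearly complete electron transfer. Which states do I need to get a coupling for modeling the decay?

Best answer: You need the ground state plus every low-lying excitation. Diagonalize their donor-minus-acceptor charge matrix, carry the Hamiltonian into that basis, and rediagonalize inside the neutral and charge-transfer blocks. The interblock elements are your couplings.

Using just two states in fragment charge difference lets your 2.8 eV gap amplify slight contamination from local excitations. Despite nearly complete transfer, the return coupling might be 30 to 100 times too big, with forward couplings off by only threefold or less either way. Experience varies between groups, so compare both treatments, add higher states, and check against your decay.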